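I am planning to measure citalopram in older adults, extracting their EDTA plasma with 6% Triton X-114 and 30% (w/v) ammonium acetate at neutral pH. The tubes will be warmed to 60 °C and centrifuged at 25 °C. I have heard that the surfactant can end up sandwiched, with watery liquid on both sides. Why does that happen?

Only half of it is understood. Salt makes water denser, and salty enough liquid sinks below the surfactant, but what keeps another aqueous layer on top remains a puzzle. The sandwich can form at 20–30% salt, and pouring leaves its bottom layer diluting your extract.

If you ever need that much salt, count the layers before decanting and try removing the lowest by microsyringe, checking the benefit against pouring alone. Here, switch to 10% and decant: it gives two layers and better average antidepressant recovery than 30%.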